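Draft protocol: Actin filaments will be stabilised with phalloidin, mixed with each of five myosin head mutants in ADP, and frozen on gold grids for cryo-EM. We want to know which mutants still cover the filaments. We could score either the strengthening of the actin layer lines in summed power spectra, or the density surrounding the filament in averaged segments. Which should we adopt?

Comments: The first option counts a molecule fully only if it is also in the expected position. Methods with such a proviso make abundant material look scarce. The copper pump ATP7A, for example, all but disappears from stained cells when it spreads out from the Golgi, although a blot still finds it.

Here the proviso is that heads follow the actin helix closely, so a flexibly attached mutant could be reported as detached. Mutant kinesin on microtubules can mislead in this way through its 80 Å line. Whether these myosins do so needs checking.

Layer lines report order as well as occupancy, so take the second option.

1. Image bare and wild-type-saturated filaments alongside the mutants.
2. Average segments without selecting for decoration, and integrate a band broad enough to include smeared heads.
3. Interpret substantial density with weak lines as disordered binding.
4. Since very mobile heads can escape averages too, check discordant or doubtful samples by co-sedimentation in the same ADP buffer, with an actin-free control.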